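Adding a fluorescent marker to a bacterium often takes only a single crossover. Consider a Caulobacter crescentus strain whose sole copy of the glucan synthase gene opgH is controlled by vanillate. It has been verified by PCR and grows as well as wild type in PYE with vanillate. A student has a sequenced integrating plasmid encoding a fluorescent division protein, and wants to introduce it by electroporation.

Most people would pulse the cells and plate them on selective PYE with vanillate, since the recipient thrives there. That can yield no correct transformants. Steady growth does not show that cells can survive transformation and selection in the same medium, and derivatives of this strain need M2G minimal medium just as the original construction does.

Grow the recipient at 30°C in M2G with 0.5 mM vanillate. After the pulse, recover it in the same medium, and plate on M2G agar containing vanillate and the plasmid's antibiotic. Allow three to five days, then restreak on the same agar. Keep every growth step on M2G, because nobody knows which one is sensitive. Once the integration and vanillate dependence are confirmed, the strain can return to PYE with inducer.

The probable explanation is that PYE has low osmolarity, a condition in which periplasmic glucans protect the envelope. This remains unproven, since the media also differ in nutrients. To check the practical effect, run a second transformation entirely in PYE with vanillate alongside the first.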